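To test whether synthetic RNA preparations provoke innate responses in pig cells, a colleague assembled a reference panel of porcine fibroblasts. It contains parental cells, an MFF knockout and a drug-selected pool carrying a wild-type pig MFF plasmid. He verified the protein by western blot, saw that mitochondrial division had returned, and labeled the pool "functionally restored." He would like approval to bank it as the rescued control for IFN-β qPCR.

The label is justified for fission only. Mff supports MAVS signaling when its AMPK site is unphosphorylated, whereas phosphorylation favors division. Stable expression can push wild-type Mff too far toward the phosphorylated state, so this pool could pass both checks and still respond to RNA like a knockout.

Approval should wait for a measurement of phosphorylated Mff divided by total Mff, in well-fed pool and parental cells. He will need to locate the pig equivalent of serine 146 and confirm that his antibody recognizes it. The supporting evidence is sparse and comes from mouse fibroblasts, so the outcome in pig cells needs testing.

Alongside the pool, he should run knockout cells given wild-type plasmid about 24 hours earlier without selection, with empty-vector and unstimulated controls. He should transfect 1 µg/mL low-molecular-weight poly(I:C) and measure IFN-β mRNA at about eight hours.

If the pool is overphosphorylated and unresponsive, he can use transient rescue or build and verify a stable S146A-equivalent line. That mutant would not report normal metabolic regulation of the response.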